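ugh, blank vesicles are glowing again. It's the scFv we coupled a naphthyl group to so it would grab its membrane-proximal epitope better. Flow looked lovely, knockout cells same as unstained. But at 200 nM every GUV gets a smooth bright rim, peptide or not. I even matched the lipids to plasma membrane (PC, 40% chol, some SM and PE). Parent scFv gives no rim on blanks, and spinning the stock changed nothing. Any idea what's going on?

Your naphthyl group is most likely pulling the scFv into the bilayer on its own. A smooth rim, a clean parent and no change after spinning all fit membrane partitioning rather than aggregation. Cholesterol and PE can encourage this, probably because their small headgroups expose hydrophobic sites.

The flow result can still be right. Cells probably shield their lipids with glycocalyx and proteins, washing removes weakly bound protein, and BSA or serum competes for the naphthyl. Your GUVs sit bare in 200 nM conjugate, however well the composition matches.

Keep your lipids and add DSPE-PEG2000 as a stand-in glycocalyx. About 3 mol% may do, but conjugates differ, so titrate from 0 to 5% and take the lowest level where blanks at 200 nM are as dark as with the parent. Check that the epitope peptide still gives a rim and a nonbinding alanine mutant doesn't.

If blanks still glow, I'd try these next:

- Add your flow buffer's BSA or serum to the GUVs, keeping osmolarity matched, and image unwashed knockout cells at 200 nM without it. Dark blanks or glowing cells would implicate the protocol.
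- Titrate from 2 to 200 nM on blank and peptide GUVs, alongside the parent. Specific binding should appear at lower concentrations.
- Dilute glowing blanks tenfold. Rapid fading supports weak binding that flow would miss.

Also check by intact mass that you have one naphthyl per scFv before trying another attachment site.

Some lipid affinity is probably how your modification works, so quantify any remaining blank rim and judge success by the peptide-dependent signal above it.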